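A dark spot on an antibody blot is easily mistaken for abundant DNA:RNA hybrids. Yet the antibody also recognizes double-stranded RNA, which can appear in mutant bacteria and fade when their defect is corrected. An unwanted contributor can thus swell a signal and obey the genetic controls too.

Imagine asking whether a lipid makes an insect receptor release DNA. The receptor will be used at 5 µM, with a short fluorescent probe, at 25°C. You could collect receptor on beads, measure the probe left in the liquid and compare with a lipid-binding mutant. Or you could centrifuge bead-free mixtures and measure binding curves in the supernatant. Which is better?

The bead pellet, like the spot, may hold two things: proper complexes and precipitated clumps. In gel assays, a ligand that prevents clumping can free DNA while barely touching affinity. If this lipid does so, the beads would falsely announce release, and the mutant would agree, since both actions require lipid binding.

Blots can be cleaned with a selective enzyme, but here the separation must be physical, so choose the second route. Record how much probe pellets with and without lipid, and reduce the receptor concentration if losses are large. Compare full curves with no lipid, saturating lipid and a nonbinding relative. Believe in release only if affinity drops clearly beyond the relative's effect and the variation between repeats.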